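Dear colleague,

A hasty reader, seeing divisions bunched at the root of a cell lineage tree, would announce explosive growth. But if the branching was frozen after simple clustering and only the dates were refitted, that growth may be spurious. Possibly some cells were misplaced, and moving dates was the model's only way to cope.

What I take from this is that holding something constant doesn't remove its uncertainty. It hands the error to some other number. That brings me to your proposal.

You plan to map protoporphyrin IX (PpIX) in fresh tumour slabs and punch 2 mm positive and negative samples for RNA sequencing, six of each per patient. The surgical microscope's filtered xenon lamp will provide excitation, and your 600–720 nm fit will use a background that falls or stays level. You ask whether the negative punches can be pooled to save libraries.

Your background rule corresponds to the frozen branching, and your PpIX amplitudes to the dates. The lamp leaks light that reflects off the slab, increases with wavelength and can exceed autofluorescence. Whereas the tree overstates growth, your fit probably understates weak PpIX, whose main peak is towards the short end. You could mix faintly positive tissue into the negative pool, blurring the expression differences beyond recovery.

Please settle the map before you cut. Use a straight background and let every pixel choose the sign of its slope. Call PpIX present where the amplitude is larger than its 99.99% confidence half-width. Pool a patient's punches only when PpIX is undetected and the intervals are narrow, because a bloody region with a wide interval could still contain plenty.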